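A hasty reader might take the number of tumor T cells binding an antigen-specific probe as the total recognising that antigen. Yet after vaccination against a self antigen, a cytokine assay can find more, probably because impaired cells have too few or too weak receptors to retain the probe.

Counting virus-infected cells by a fluorescent reporter can also fall short. Fused, dying cells stop glowing, although their clustered nuclei may remain visible. In both cases, a cell's condition affects whether it is detected.

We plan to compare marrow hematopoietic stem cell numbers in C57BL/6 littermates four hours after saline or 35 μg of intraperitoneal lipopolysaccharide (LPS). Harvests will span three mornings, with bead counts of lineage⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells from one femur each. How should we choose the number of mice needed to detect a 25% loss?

This count also relies on a detector whose target may vary with the cells' state, creating a bias that replication cannot remove.

| Setting | Signal | Cells missed |
|---|---|---|
| Tumor | Probe binding | Impaired T cells |
| Culture | Fluorescence | Advanced infections |
| Marrow | CD201 | LPS responders |

More mice would merely make a false depletion more convincing.

Fix the definition first. CD201 declines steeply within four hours of LPS, while lineage⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ numbers remain level, although the evidence covers only this strain, dose and time. Use that gate in both groups, estimate its between-mouse variation in a pilot, and calculate group size for a 25% difference from that. Analyse CD201⁺ percentage, intensity and both subset counts as separate outcomes.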